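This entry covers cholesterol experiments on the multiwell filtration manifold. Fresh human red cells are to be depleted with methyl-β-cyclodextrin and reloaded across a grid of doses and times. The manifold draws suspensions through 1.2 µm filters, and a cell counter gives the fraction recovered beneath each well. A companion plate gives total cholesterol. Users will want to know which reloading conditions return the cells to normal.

1. Assign every reloading condition to both plates, and never choose conditions from cholesterol alone. Add-back can restore content completely while cholesterol-enriched rim domains remain absent and filter passage remains poor. Running the filters in parallel does not change that.

2. Include untreated cells, depleted cells and cells given a cyclodextrin–cholesterol mixture that leaves content unchanged. These show the target, the defect and any effect of reagent or handling, respectively.

3. Spread the grid beyond 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. After 30 minutes in 0.9 mM methyl-β-cyclodextrin at room temperature, that condition restores content with little or no gain in passage. Other doses and times are worth trying first, though none is a proven fix.

4. Load equal cell numbers and apply the same vacuum for the same time, so that wells are comparable.

5. Read the mixture control first. If it passes poorly, check the reagent and handling and repeat the plate, because the other wells cannot be interpreted.

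6. Mark a condition as rescued only when cholesterol and passage both match untreated wells. Record those with normal cholesterol and poor passage as "content restored, filterability not restored", and exclude them from use as recovered cells.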